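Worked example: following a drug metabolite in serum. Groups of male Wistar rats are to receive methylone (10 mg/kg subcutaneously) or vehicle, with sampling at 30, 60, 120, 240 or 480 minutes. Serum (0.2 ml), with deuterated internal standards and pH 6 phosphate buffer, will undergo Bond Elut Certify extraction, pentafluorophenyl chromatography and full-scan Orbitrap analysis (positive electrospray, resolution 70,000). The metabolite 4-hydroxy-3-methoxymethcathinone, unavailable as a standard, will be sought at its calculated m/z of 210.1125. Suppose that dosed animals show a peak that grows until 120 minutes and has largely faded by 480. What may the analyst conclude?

The analyst may conclude that dosing produces a metabolite with the formula expected for 4-hydroxy-3-methoxymethcathinone, whose serum level is highest at about 120 minutes among the times sampled and has largely fallen by eight hours. It can be reported as tentatively identified, with a relative time course.

Could a serum component or an extraction contaminant account for the peak? At a resolution of 70,000, the peak is only about 0.003 m/z units wide, so an interferent would need practically the same exact mass, as well as the same retention time. It would also have to track the dose. Vehicle sera pass through the same cartridges, solvents and column, so ordinary background would appear in them too, and a contaminant has no reason to rise and fall with time since injection. A peak belonging to dosed animals, with a delayed maximum followed by a decline, is what formation and clearance of a metabolite should produce.

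The chemistry agrees. Opening methylone's methylenedioxy ring and methylating the resulting catechol gives C11H15NO3, whose protonated ion is at m/z 210.1125.

As usual without an authentic standard, the position of the methyl group is inferred from the expected pathway, since the 3-hydroxy-4-methoxy isomer has the same mass, and the detector response is uncalibrated. The analyst should therefore plot the ratio of peak area to internal standard against time, which describes the metabolite's rise and fall without assigning absolute concentrations.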